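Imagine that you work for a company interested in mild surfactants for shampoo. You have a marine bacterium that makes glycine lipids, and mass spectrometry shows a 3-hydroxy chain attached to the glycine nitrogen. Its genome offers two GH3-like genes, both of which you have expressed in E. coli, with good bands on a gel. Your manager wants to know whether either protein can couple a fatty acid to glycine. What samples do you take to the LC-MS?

Many of you will say lipid extracts of the cultures. But an enzyme of this family can be perfectly active and make nothing you can detect in living E. coli. We suspect that it finds too little free fatty acid, although that is unproven. Could you feed the cells some? They turn it into acyl-CoA on the way in, so that may not help. Break them open and supply the substrates yourself.

Now, which acid? The natural lipid tells you to buy the 3-hydroxy compound. Buy palmitate as well, and give it its own tube. The plain acid can produce a strong signal where the hydroxy acid barely registers.

Make cell-free extracts of both strains and an empty-vector control, at roughly 1.5 mg/mL protein. Dry 10 µL of 200 mM fatty acid with 100 µL of 0.1% Triton X-100, take it up in Tris and sonicate for twenty minutes. Add 100 µL of extract and make up to 200 µL, so that you have 50 mM Tris at pH 8, 5 to 10 mM ATP, 10 mM magnesium chloride and your glycine. Try 1 mM glycine, understanding that this is an untested guess.

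Give it thirty to sixty minutes at 30°C. Stop with 500 µL methanol and 250 µL chloroform, complete a Bligh–Dyer extraction, and combine the organic layers from several identical reactions.

To find your product, add the two substrate masses and subtract 18.011 for water. Palmitoyl glycine, after losing a proton, appears at 312.254. In the hydroxy tubes, search for doubly acylated material too, because the host may add another chain.

A real peak is missing from the control and collapses when you leave out ATP, magnesium or fatty acid. Finally, we are borrowing this recipe from a single ornithine enzyme, so vary the chain length and amino acid to learn what yours likes.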